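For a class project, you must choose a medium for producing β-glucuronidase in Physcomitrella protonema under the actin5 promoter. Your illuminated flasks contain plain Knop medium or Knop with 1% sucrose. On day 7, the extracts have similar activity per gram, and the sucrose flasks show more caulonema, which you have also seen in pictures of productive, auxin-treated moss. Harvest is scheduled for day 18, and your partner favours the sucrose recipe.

Grow the production cultures without sugar.

1. Why is the matching activity insufficient reassurance? Sucrose can spare the product for a week yet erase most of it by day 18. Evidence across lines is lacking, so assay both media then.
2. Does extra caulonema promise extra enzyme? It does not. Sugar and auxin both induce it, but sugar tends to lower product and auxin to raise it.
3. What should you try instead? Grow sugar-free triplicates with and without 10 µM 1-naphthaleneacetic acid, and compare activity per gram times harvested fresh weight.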